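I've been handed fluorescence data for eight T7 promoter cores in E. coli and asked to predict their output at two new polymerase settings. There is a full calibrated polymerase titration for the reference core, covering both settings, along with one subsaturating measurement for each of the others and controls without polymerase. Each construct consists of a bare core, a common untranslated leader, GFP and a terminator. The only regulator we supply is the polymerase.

I'll use the ordinary activation curve, G = β + αx^m/(1 + x^m), where x is polymerase level divided by the core's activation constant K_A. I would need an extra leak proportional to x if I were predicting repressed output across cores or polymerase levels, because that floor moves with drive. These constructs have no operator or repressor, so there is no repressed floor to predict. I'll check the polymerase-free controls, fit α, β, m and K_A on the reference, solve for the other seven K_A values, and calculate output at both settings.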